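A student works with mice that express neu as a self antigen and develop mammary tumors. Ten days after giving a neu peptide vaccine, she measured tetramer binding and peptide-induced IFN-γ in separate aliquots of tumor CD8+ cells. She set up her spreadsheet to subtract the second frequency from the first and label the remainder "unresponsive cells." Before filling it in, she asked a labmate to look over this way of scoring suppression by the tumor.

That remainder could be zero or negative even with badly suppressed cells. Newly primed, self-reactive T cells in tumors can escape tetramer staining while still making a little IFN-γ under strong stimulation, so tetramer cannot supply the total for a subtraction or a fraction. She should plot both counts alongside matched blood, since the gap has no established size. To score suppression, she should compare tumor with spleen for IFN-γ brightness, TNF-α, and CD107a among responders, and run tenfold peptide dilutions normalized to each sample's top dose. Weaker midrange responses reveal reduced avidity.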